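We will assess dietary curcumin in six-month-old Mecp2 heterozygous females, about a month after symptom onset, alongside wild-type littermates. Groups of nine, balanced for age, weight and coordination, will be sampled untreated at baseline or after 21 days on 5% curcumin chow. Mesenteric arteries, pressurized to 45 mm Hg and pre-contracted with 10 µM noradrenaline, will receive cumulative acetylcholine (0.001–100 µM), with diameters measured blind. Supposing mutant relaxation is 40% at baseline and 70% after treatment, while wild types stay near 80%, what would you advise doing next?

Let's start with curcumin in the food hopper. Some is spilled, much passes through unabsorbed, and most of the rest is conjugated in gut and liver. Little free compound reaches the artery, and what remains largely washes out in the bath. That leaves the route open, including gut effects or reduced eating on 5% chow, but a lasting change in the vessel is still a real response to the diet. Intake and weight records will show whether substantial food restriction is involved.

Then we reach the artery, which is three weeks older in treated mice. Could time alone supply the gain? It would have to lift relaxation by 30 points, closing three quarters of the deficit while wild types stay put. These are adults with a persistent, generally progressive disorder, so stability or decline is much likelier, and decline would make us underestimate the benefit.

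Finally, acetylcholine becomes nitric oxide, prostanoids and hyperpolarization, which become a diameter change expressed against pre-contraction. Weaker noradrenaline tone could flatter that percentage, but it would need a sizeable, mutant-specific shift, which we can readily check in the recorded diameters.

So we read this as substantial, partial recovery of endothelium-dependent relaxation on the curcumin diet, and move to mechanism. We should repeat the curves with and without L-NAME to test for a restored nitric oxide component, use nitroprusside to test smooth muscle responsiveness, and measure vascular superoxide and eNOS to separate scavenging from production. That next cohort can include concurrent control chow, pair-fed if intake fell.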